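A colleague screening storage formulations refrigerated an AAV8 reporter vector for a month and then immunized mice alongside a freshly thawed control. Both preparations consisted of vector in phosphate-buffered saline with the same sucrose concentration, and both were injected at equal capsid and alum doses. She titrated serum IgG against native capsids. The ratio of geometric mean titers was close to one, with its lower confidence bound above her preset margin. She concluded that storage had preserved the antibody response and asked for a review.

Antibody titers reflect everything injected with an antigen, so the formulation deserves a look. Virus released from poly(lysine)/poly(glutamate) coacervates and given with alum is likely to raise less IgG, possibly because leftover chains hide epitopes or compete for the adjuvant. Her vector was stored in saline and sucrose, with no such polymers, and the vehicles matched. There is no reason to predict that deficit or request polypeptide controls. Her ordinary comparison is appropriate, and she can report preserved IgG responses under these storage conditions, giving the ratio and its interval.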